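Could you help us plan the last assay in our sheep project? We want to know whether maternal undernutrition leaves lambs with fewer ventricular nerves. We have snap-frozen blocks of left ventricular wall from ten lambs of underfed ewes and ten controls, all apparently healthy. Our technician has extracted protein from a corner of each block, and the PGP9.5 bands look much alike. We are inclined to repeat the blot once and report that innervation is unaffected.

Please keep the remaining blocks intact, because similar bands could conceal substantial nerve loss. Cardiomyocytes also produce PGP9.5 (UCHL1), probably around three quarters of the total in healthy mouse myocardium. That estimate is tentative and may not transfer to lambs, where you would need denervated tissue to establish the neuronal share.

I would use microscopy instead.

1. Cryosection and post-fix a spare piece to check fiber preservation.
2. Co-label PGP9.5, cardiac troponin T and tyrosine hydroxylase in sections matched for region, depth and orientation.
3. Threshold against the muscle staining in both groups, and measure only fiber-shaped profiles outside troponin-positive cells. This matters most, as overall brightness still includes muscle.
4. Divide fiber area by myocardial area, average for each lamb, and scale to the control mean.
5. Check the masks for myocytes and seek agreement from tyrosine hydroxylase. Report myocyte size, since altered growth changes fiber density.

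Present your existing blot as total myocardial UCHL1. Should the blocks prove unusable, blot tyrosine hydroxylase against total protein and claim only sympathetic marker abundance.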